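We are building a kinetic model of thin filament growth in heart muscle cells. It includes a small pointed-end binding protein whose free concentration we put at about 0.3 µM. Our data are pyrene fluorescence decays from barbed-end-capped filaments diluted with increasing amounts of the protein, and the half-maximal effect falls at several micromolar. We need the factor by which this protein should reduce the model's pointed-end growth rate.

These decays arise as subunits leave, so their midpoint describes protection against loss. Blocking addition can take a hundredfold less protein, though evidence comes from one family and provides no conversion factor.

Growth therefore needs its own constant. At concentration c, a fraction c/(K + c) of growing ends is occupied. If occupancy cuts growth by a fraction A, the relative rate is r = 1 − A·c/(K + c).

Add 2 µM pyrene-labeled monomers to barbed-end-capped seeds, titrating the protein from low nanomolar upward. Fit initial slopes, divided by the protein-free slope, to this equation. Your factor is r at 0.3 µM.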